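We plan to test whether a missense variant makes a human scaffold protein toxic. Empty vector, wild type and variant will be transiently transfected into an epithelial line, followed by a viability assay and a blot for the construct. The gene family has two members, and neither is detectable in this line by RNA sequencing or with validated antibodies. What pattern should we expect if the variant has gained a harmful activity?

Compare the variant directly with wild type at matched expression, using empty vector as the baseline. The reason follows from what goes into each reading.

Let B be the viability signal after transfection with vector. If wild type leaves a fraction w of that signal and the variant leaves a fraction m, their wells read Bw and Bm. Dividing by B removes the shared cost of transfection and gives w and m. A variant that adds toxicity should give m below w.

This comparison can fail when a host lacks the protein but expresses a paralog. In HeLa cells, for instance, wild-type JIP3 kills in a way that depends on JIP4, so w is already low and a harmful variant can look ordinary. Your line, however, expresses neither family member. There is no paralog to lower w, and knocking one down would double the conditions for nothing.

Run the three constructs as planned. If w is near one and m is clearly lower at matched expression, conclude that the result supports a toxic gain of function.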